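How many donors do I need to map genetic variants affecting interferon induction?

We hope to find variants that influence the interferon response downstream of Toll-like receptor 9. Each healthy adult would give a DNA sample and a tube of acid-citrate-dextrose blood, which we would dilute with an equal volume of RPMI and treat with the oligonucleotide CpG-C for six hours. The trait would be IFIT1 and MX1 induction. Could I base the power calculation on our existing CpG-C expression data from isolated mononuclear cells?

Best answer: First establish that your trait exists. CpG-C induces interferon genes in isolated mononuclear cells, but in healthy blood under your conditions it induces mainly inflammatory genes, with no evident interferon signature. You could end up mapping noise.

Findings vary between labs, so pilot three doses in blood and matched mononuclear cells from three donors, with medium-only and R848 controls. R848 induces interferon in blood, but through receptors 7 and 8, so it cannot replace your stimulus. If CpG-C raises both genes at least twofold in blood, power the study on blood data. If it works only in isolated cells while R848 works in blood, try those cells first.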